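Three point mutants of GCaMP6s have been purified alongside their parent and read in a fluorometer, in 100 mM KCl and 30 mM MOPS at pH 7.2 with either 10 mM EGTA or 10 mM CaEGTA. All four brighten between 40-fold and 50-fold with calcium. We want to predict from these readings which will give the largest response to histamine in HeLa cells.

Each fold change arises from two readings, saturated fluorescence S and calcium-free fluorescence B, so R₀ = S/B. Cytosol, unlike this buffer, contains 0.5–1 mM free Mg²⁺, which binds calmodulin and can multiply B by a factor M while leaving S unchanged. The relevant range is therefore

R = S/(MB) = R₀/M.

For two sensors, it follows that

R(mutant)/R(parent) = [R₀(mutant)/R₀(parent)] × [M(parent)/M(mutant)].

Our data show only that the first bracket is near one. The second need not be, because M can reach severalfold and one mutation can change it greatly.

Before discarding anything, repeat both readings at matched protein concentration with 1 mM free Mg²⁺, allowing for chelation, and rank by R. Titrate calcium in that buffer to obtain Kd and the Hill coefficient n. At resting calcium c, activation is θ = cⁿ/(Kdⁿ + cⁿ), so resting fluorescence is MB[1 + (R − 1)θ]. Hence

maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1.

Trust ratios between sensors more than absolute predictions. Few sensors have been examined this way, so confirm the order in HeLa cells with ionomycin and histamine.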